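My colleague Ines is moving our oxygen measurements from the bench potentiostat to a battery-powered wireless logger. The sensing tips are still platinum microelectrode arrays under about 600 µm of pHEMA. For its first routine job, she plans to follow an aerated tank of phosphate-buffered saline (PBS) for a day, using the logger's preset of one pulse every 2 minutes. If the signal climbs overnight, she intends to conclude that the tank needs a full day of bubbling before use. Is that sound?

That conclusion would blame the tank for a rise produced by the measurement. Pulsed every 2 minutes, platinum microelectrodes under thick pHEMA gain roughly two thirds in signal over a day in buffer that is already saturated with air. The wireless logger delivers pulses to the same tips, so Ines should expect a climb even if aeration is complete from the start.

Her main revision should be the interval. One pulse an hour lowers drift in buffer about twentyfold, and it is ample for deciding whether bubbling takes a couple of hours or a whole day.

She should soak the tips in PBS for a day or more, then program 20 seconds at −0.5 V against Ag/AgCl, storing the mean of the last 5 seconds. Readings in separately air-saturated PBS, at tank temperature, before and after the run will give both the target signal and the net sensor change.

She should replace the preset with 60 minutes and set the bubbling time by when the hourly readings level off at that target.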